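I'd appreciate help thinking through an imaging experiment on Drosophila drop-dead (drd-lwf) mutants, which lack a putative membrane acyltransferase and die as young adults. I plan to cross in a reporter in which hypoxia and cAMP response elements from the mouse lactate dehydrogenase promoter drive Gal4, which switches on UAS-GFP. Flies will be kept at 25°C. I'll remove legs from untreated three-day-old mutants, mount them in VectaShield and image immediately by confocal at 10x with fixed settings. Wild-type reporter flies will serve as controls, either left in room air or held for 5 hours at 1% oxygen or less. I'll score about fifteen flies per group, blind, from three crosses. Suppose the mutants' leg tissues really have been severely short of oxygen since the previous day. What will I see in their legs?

The signal depends on a chain of events. Low oxygen stabilises Sima, the fly HIF-α, which acts with Tango to induce Gal4, and Gal4 then drives GFP. A day at 25°C is ample for these steps, and GFP is stable enough to survive dissection and brief exposure to air.

One possibility is that the mutation disables this pathway, leaving hypoxic legs dark. That would require a nearly complete block, since Gal4 amplifies even a partial response. Oxygen sensing runs through a soluble prolyl hydroxylase and transcription factors, with no evident need for a putative membrane acyltransferase. Such a block is unlikely, and exposing mutants to low oxygen would check it if their legs were unexpectedly dark.

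A second concern is that GFP needs oxygen to form its chromophore, while extreme deprivation also suppresses translation. However, maturation fails mainly near anoxia, well below the level that activates Sima. Tissue that has stayed alive for a day in a fly breathing room air is unlikely to have been continuously that depleted. This concern applies more to the positive controls: five hours at 1% oxygen or less gives little time for two rounds of expression and maturation, especially if the chamber approaches zero. They may be dim, and a few hours of recovery in air would help.

Leg cuticle also autofluoresces, particularly at joints and bristles, but the room-air controls establish that background, and a day of amplified GFP expression should exceed it.

The mutants' legs should therefore show clear internal GFP fluorescence above that of room-air controls, probably uneven between tissues and flies, with tracheal cells likely to be especially responsive. They may match or exceed the five-hour hypoxic controls, so relative brightness should not be read as a measure of oxygen concentration.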